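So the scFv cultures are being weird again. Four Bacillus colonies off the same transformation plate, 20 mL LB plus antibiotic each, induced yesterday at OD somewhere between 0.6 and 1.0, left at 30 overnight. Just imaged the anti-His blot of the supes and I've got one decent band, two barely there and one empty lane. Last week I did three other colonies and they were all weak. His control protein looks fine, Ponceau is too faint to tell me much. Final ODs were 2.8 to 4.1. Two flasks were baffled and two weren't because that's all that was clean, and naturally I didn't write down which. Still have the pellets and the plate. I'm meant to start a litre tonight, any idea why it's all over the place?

My best bet is that uneven aeration and induction are changing how much scFv survives overnight. Bacillus releases proteases in stationary phase, and scFvs are vulnerable to them, so cultures that grow differently can give very different bands. Next comes poor secretion, then real clone differences such as plasmid deletions. If your host is WB800 or WB800N, a shuttle vector can also recombine with an old pBR322-derived plasmid in its chromosome, leaving resistant clones that lack free plasmid and may express little or nothing. Your His control shows detection works, though it doesn't rule out uneven sample loading. Faint Ponceau is normal for supernatants.

I'd hold the litre for a day or two. Today, blot the pellets beside their supernatants, matched for OD, treating the cells with 1 mg/mL lysozyme for 20 minutes at 37 °C before boiling. A strong pellet band with little outside suggests a secretion or folding bottleneck, so try 25 °C and less inducer. Smaller fragments suggest proteolysis, so harvest earlier. Nothing in either could mean no expression or complete degradation, so PCR across the cassette and drop any clone with the wrong size. An integrated cassette still passes PCR, so in either WB800 strain, also miniprep some of each pellet with lysozyme. Look for free plasmid by running it uncut and digested beside the original vector and a host-only prep.

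Tonight, start the best clone and one weak one, using their pellets if you can't identify the colonies, and freeze stocks tomorrow. Run duplicates in identical baffled flasks, 25 mL in 250 mL, induce all at OD 0.8, and sample at 4 hours, 8 hours and overnight. Chill the samples, add 1 mM PMSF and TCA-precipitate 1 mL of each supernatant. If the difference follows the clone, scale up the winner. If both behave alike, just take the best harvest time. If everything stays weak, try another signal peptide, or a protease-deficient host without vector remnants, such as KO7, ideally with wprA deleted too.

If the litre can't wait, use the clone with the decent band, split it into five 2 L baffled flasks, and induce at 0.8. Harvest half at 6 to 8 hours and half after your usual overnight interval, keeping them separate until you've blotted both.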